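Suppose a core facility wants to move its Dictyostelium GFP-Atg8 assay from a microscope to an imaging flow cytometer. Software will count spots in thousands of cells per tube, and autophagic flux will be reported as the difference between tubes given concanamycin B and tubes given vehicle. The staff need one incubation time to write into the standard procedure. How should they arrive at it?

Begin with what the software sees. It counts bright spots, whatever produced them. For each strain and exposure time t, define D(t) as mean spots with inhibitor minus mean spots with vehicle. Subtraction removes the baseline but retains every effect of the drug. Counting more cells makes D more precise without showing that it comes from autophagy.

That requires cells that cannot make autophagosomes, in which any real D must be something other than canonical flux. By microscopy, Dictyostelium atg1 knockouts show a mild change in GFP-Atg8 puncta after two hours of 1 μM concanamycin B, the time needed for a clear flux block. How much of that a cytometer registers needs checking on the instrument.

So measure D at several times in wild type and a knockout with the same reporter, using identical spot settings and independent repeats. Begin with the 1.5-hour compromise, or with an hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended strength. Write into the procedure a time at which wild-type D is measurable and knockout D is negligible by comparison.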